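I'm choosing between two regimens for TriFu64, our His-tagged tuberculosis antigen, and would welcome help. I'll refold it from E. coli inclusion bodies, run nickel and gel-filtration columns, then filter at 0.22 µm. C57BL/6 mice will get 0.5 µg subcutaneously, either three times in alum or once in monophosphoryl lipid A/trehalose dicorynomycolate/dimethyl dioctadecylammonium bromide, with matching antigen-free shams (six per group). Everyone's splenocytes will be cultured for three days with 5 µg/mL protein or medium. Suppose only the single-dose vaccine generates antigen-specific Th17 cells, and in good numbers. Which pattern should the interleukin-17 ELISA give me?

The ELISA measures interleukin-17 accumulated over three days, whichever cells made it. Antigen-specific Th17 cells are the intended source, but spleens also contain γδ T cells and other innate-like lymphocytes that can release it in response to IL-1 and IL-23 without recognising antigen.

That matters because nickel chromatography, gel filtration and a 0.22 µm filter do not reliably remove E. coli endotoxin. Any carried over would enter the protein wells but not the medium wells, so subtracting medium would not correct for it. To obscure the result, however, it would have to elicit interleukin-17 on the scale of a strong recall response. Endotoxin readily induces TNF and IL-6 in splenocytes, but is a weak stimulus for interleukin-17 on its own, because the route is indirect and the responsive cells are scarce. Plentiful Th17 cells meeting their antigen should far exceed that background.

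A related possibility is that the lipid adjuvant leaves innate cells more responsive, favouring that arm regardless of antigen. The matching sham tests this directly, since its cells have experienced the same adjuvant and receive the same protein preparation. If no specific Th17 cells existed, vaccinated and sham cultures would give similar, probably low, values. Any such priming is likely to add only a modest background here.

The expected pattern is therefore one clearly high condition: protein-stimulated splenocytes from mice given the single dose of TriFu64 in monophosphoryl lipid A/trehalose dicorynomycolate/dimethyl dioctadecylammonium bromide. Protein-stimulated cultures from the three-dose alum group and both sham groups should be low or near the detection limit, as should medium-only cultures from all groups. The excess over the matching protein-stimulated sham is the measure of vaccine-induced recall, and it would favour the single-dose regimen if a Th17 response is the goal.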